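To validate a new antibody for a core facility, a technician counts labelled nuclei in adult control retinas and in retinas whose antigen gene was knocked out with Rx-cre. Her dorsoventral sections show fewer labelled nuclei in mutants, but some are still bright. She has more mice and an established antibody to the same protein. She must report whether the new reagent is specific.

**1. Why is the usual test, expecting blank knockout sections, misleading here?**

Rx-cre can delete completely in nasal retina but patchily elsewhere, so dorsoventral sections may contain genuine antigen.

**2. What should she count instead?**

She should record eye side and orientation, cut nasotemporally, and report nasal counts separately against matched controls. Because the nasal bias is thinly documented, she first maps deletion with the established antibody.

**3. How can she judge the bright nuclei?**

She should co-stain with both antibodies. Double-positive cells indicate escape from recombination, while labelling in fully deleted tissue suggests off-target binding.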